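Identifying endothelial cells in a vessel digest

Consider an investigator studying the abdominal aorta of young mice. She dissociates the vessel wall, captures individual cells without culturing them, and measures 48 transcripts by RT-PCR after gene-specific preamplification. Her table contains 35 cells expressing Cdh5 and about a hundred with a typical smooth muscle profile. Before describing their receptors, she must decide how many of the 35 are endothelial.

A hasty answer could be that none are, because all 35 may contain detectable Myh11. This confuses detection with abundance. Preamplification reveals amounts far below those in muscle, and such traces alone prove neither a doublet nor a mesenchymal transition. Their origin is unsettled and observations are few, so each preparation needs checking.

The investigator should use intron-spanning assays and visually verified single cells positive for Gapdh and Hprt, then plot Myh11 Ct in both populations. If the candidates form a weak, clearly separated group, the average of the two medians provides a starting threshold, so long as it lies in the gap. Candidates with higher Cts or no signal are retained, while overlapping cells remain ambiguous.

Other genes must then agree. Endothelium generally expresses Gpr116 and Eltd1, with little or none of the muscle markers Lgr6 and Mrgprf. Strong expression of both sets suggests two cells. Ptprc, lacking general background, still excludes by presence. Finally, she should count each rule's losses and see whether moving the threshold one or two cycles changes her answer.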